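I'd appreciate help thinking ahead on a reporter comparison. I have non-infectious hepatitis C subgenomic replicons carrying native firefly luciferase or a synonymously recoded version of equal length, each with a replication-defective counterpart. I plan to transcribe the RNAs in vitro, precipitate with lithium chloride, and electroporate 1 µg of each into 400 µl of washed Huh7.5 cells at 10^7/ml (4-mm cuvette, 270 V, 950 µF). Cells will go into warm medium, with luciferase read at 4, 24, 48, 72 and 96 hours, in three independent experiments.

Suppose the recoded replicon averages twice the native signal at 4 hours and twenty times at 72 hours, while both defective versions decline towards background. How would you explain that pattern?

Let's split the time course in two. At 4 hours we mostly see translation of input RNA. By 72 hours the defective controls have faded, so the signal from the competent replicons depends on new RNA synthesis. Dividing twentyfold by twofold leaves a tenfold advantage that develops after the early reading.

Could separate electroporations explain it? Unequal delivery or RNA integrity could account for twofold at 4 hours, but that factor should carry through roughly proportionally. To explain everything, twice the input would have to give twenty times the output, consistently favouring the same construct across three experiments. With equal masses of equal-length RNA in the same cells, that is unlikely.

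Next we ask whether the early factor really cancels, since the coding sequences differ as well as the cuvettes. The luciferase protein is identical, so its brightness and half-life are shared. A constant gain in luciferase translation per RNA appears at both times and divides out. Greater RNA stability would not cancel, because its effect grows with time. However, if persistence of input RNA explained the late signal, the recoded defective version would stay bright too, and it doesn't. Better survival or translation of RNA could still feed into successive rounds of copying, but that would be a real mechanism of improved replication.

So we read this as a real replication advantage for the recoded replicon, about tenfold at 72 hours after normalisation, on top of a twofold early gain from translation, stability or delivery. The likeliest explanation is that the native insect sequence burdens the replicon and recoding relieves that burden, for example by removing CpG and UpA dinucleotides targeted by host defences, if those were reduced. The tenfold figure describes accumulated output, so it need not mean faster polymerase action. Comparing the early decay of the two defective RNAs will help show whether stability contributes.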